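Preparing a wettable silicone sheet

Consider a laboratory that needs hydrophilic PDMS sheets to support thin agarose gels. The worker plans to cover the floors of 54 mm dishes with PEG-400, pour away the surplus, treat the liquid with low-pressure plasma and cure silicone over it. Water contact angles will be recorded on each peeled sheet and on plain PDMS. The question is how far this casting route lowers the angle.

Such contact angles arise from whatever surface the silicone carries out of the dish. Plasma forms a skin on the liquid PEG, and that skin transfers to the PDMS cured against it. A briefly drained layer deeper than about 50 μm forms only an incomplete skin. The sheet then reads near 115°, like the plain control, and the worker could wrongly conclude that the route is useless.

The essential precaution is an hour of draining under vacuum. Begin by activating the dish in Ar/O2 plasma and recording its empty mass. Add 2.5 g of PEG-400, prop the dish mouth downward at about 35°, and keep it under vacuum for 60 minutes. Weigh it again and calculate:

depth (μm) = 10 × PEG mass (mg) ÷ [floor area (cm²) × 1.123]

Values of 15–25 μm are typical. Any dish above 30 μm goes back for further draining.

The skin is then built in three stages. The first is 10 minutes of argon plasma at 50 W. The second lays down about 200 nm of ethylene plasma polymer at 16 sccm and 30 W, with 1 minute at 0.2 mbar followed by 9 minutes at 0.1 mbar. The third repeats the argon exposure for 15 minutes. When the skin appears closed and matte, cast and cure the PDMS, then peel, rinse and measure. Angles of about 20° or below are to be expected, and strong wetting persists for at least a week before declining over months.

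It is possible that a shallow layer allows wrinkles in the skin to rest on the dish floor. It is also possible that prolonged vacuum removes disruptive gas or water. Neither explanation is confirmed, so a layer thinned by other means may not serve. The full procedure succeeds on either account. Require both the hour of vacuum and the depth limit before coating any dish.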